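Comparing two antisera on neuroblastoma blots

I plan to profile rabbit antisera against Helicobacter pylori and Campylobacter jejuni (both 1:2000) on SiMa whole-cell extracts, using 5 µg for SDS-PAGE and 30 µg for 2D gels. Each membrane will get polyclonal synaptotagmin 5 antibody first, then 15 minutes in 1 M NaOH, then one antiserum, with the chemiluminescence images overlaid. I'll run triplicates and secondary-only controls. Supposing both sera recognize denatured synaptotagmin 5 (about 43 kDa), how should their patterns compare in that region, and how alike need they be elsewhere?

SDS-PAGE separates denatured proteins by size, and a 2D gel adds separation by isoelectric point. Each antiserum is a mixture of antibodies, so its pattern is the sum of everything those antibodies recognize. Reprobing one membrane lets you compare positions without gel-to-gel variation.

A different protein could share the 43 kDa band, since that region is crowded and includes actin. To mimic synaptotagmin 5 in your 2D overlay, though, it would also need the same isoelectric point, which is much less likely. Overlap alone would not prove the identity of an unknown target, but given that both sera recognize synaptotagmin 5, a neighbour could only add signal.

Both sera should therefore give a band at about 43 kDa and a spot, or short train of spots, coinciding with the synaptotagmin 5 antibody signal across your triplicates and absent from secondary-only controls. Intensities may differ with titre and affinity. Elsewhere, the patterns need not match at all, because sera raised against different bacteria can share one target while each has its own additional cross-reactions.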